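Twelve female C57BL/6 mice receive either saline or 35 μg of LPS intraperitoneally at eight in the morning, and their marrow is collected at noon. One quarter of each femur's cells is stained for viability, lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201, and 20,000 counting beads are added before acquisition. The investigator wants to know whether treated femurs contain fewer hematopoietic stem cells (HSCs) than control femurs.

Let a femur contain N HSCs. Staining a quarter and recording B beads gives an expected E = N × ¼ × B/20,000 HSC events, so N = 80,000 × E/B.

If the gate also requires a marker present on a fraction p of HSCs, this calculation returns Np. Comparing groups gives:

Observed ratio = (treated N ÷ control N) × (treated p ÷ control p).

The marker cancels only when treatment leaves p unchanged. CD201 fails this condition because it declines substantially within four hours of LPS. Halving p produces an apparent 50% depletion with every cell still present, whether CD201 replaces Sca-1 or supplements it.

It follows that E should come from identical live, singlet, lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ gates, whose counts are expected to stay constant here. Measure p against a CD201 fluorescence-minus-one control, and report p, Np, N(1 − p) and intensity separately.

Constancy has limited support, so inspect Sca-1 and c-Kit overlays, and recount without Sca-1 if staining and totals both shift. Other times, doses or strains need a pilot, and N remains a phenotypic count.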